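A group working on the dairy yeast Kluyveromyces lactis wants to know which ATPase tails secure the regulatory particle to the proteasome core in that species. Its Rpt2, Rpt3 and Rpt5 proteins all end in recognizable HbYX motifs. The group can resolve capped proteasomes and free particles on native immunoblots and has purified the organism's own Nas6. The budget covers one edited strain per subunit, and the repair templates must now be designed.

Start from what produces a band shift. Nas6 causes visible dissociation only when a mutation has weakened the interface sufficiently. That weakening equals the tail's full contribution minus whatever the shortened tail still supplies.

Removing one residue displaces the terminal carboxylate but leaves two motif residues, so the second term is unknown. An unchanged lane could then mean either an unimportant tail or a remnant that still works. Removing all three eliminates the motif's share of that term.

The distinction matters in Saccharomyces cerevisiae. There, a one-residue deletion sensitizes Rpt3 and Rpt5, whereas Rpt2 needs the full deletion and responds more mildly. All three full deletions leave adequate 26S.

Therefore, design each template to remove the last three residues. Prepare extracts with 1 mM ATP and 5 mM magnesium chloride, add 0, 0.1 and 1 µM Nas6, and score loss of doubly capped proteasomes with gain of free regulatory particle against untreated extract.

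The rule is not established in K. lactis. Confirm that your mutants grow and retain 26S, and that wild type withstands these doses. Even then, resistance would not prove normal docking.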